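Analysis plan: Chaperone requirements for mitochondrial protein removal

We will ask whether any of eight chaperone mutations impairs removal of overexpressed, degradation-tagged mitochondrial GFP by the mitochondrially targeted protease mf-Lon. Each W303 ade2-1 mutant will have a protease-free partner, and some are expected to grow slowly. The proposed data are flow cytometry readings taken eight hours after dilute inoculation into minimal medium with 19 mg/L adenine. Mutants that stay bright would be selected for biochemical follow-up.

Dim cells arise in this assay after growth has drawn down the adenine, which W303 ade2-1 cannot make. Until then, the reporter stays bright despite a working mf-Lon system. An early reading can therefore miss depletion altogether, and a slow grower could appear defective simply because it has adenine left.

We will replace the eight-hour harvest with a controlled shift. Each culture will reach OD600 1.2–1.5 in 50 mg/L adenine, then be washed and resuspended near OD600 3 in minimal medium with 1% glucose and no adenine. We will sample immediately and at three hours, by which time the signal is lower in the parental background.

For each genotype and time, the fraction remaining will be the background-corrected median GFP with protease divided by that without protease. Untagged GFP controls will run in parallel, since their fluorescence rises after the shift.

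The parent's timing is not guaranteed in the mutants, so bright candidates will also be sampled later. We will advance those that consistently retain a larger fraction than the shifted parent.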